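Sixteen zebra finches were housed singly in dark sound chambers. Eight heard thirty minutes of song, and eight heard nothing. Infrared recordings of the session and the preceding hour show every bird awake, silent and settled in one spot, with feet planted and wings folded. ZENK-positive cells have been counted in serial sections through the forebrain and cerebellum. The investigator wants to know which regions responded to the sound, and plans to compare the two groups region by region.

The right comparison follows from how a ZENK count arises. Each region has a resting level, which recent activity raises. Hearing raises it in auditory areas such as NCM, singing raises it in the song nuclei, and hopping raises it in tissue beside those nuclei. For awake, nonsinging birds, a working model is:

log(expression) = a + b × log(1 + movements) + c × playback

Here playback is 1 for listeners and 0 for controls, and c is the hearing effect we want. Let M be a group's mean of log(1 + movements). Averaging within each group and subtracting cancels a:

difference in mean log(expression) = c + b × (M for listeners − M for controls)

The ordinary comparison therefore estimates c only when the last term vanishes. Often it does not, because song can set finches hopping even in darkness. A movement area with no hearing response then looks auditory. In that case, one must restrict the main comparison to still birds and test extra animals to replace the movers.

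In this experiment, however, the recordings show that every bird stayed still, both during the session and in the hour before it. M is essentially zero in both groups, so the difference reduces to c. The planned analysis is right, and it proceeds as usual.

1. Keep all sixteen birds.
2. Check that regions were outlined by the same anatomical landmarks and counted blind to treatment.
3. Convert counts to densities and average across sections, giving one value per region per bird.
4. Compare log densities between groups, for example with Welch's t-test, correcting for the number of regions tested.
5. Exponentiate each difference and its confidence limits to report a fold change.

Regions where listeners reliably exceed controls can be called hearing-responsive.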